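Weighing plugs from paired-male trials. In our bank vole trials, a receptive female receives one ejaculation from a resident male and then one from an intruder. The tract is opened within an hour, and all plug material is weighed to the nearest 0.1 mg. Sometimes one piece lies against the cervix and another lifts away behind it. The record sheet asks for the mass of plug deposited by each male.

1. Note each piece's location and weight, and their sum, since these are what you can observe.
2. For two-piece plugs, mark both males' masses as missing. The cervical piece may include intruder material, however clean the break, so going by location shortchanges the intruder and inflates the resident's value.
3. Report how many trials this removes from per-male analyses, so readers can judge the loss.
4. Obtain each male's plug size from a single mating after a week or more of rest, because ownership is then certain. Seminal vesicle mass also serves, once validated against such plugs.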